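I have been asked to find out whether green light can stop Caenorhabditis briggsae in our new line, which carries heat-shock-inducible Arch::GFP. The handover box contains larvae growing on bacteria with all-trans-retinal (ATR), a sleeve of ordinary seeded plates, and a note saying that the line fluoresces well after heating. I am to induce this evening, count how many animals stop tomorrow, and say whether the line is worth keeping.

Most people would induce the fed larvae, put them on the ordinary plates, and count on leftover ATR for a partial response. That could make me discard a good line. In C. elegans, free ATR seems to run short within about 6 hours, while induced Arch takes about 12 to become fully effective. Feeding only beforehand gives essentially no paralysis, however bright the worms look.

So I need ATR present as the protein accumulates. I will heat shock late L4 larvae at 37°C for 30 minutes, recover them in the dark at 20°C on bacteria containing 500 µM ATR, and test at 12 and 24 hours with a 550 nm intensity series. Any move to ordinary plates can wait until 24 hours, since loaded Arch should last another day.

Those timings rest on thin behavioral evidence from a different species, so I will treat this as a pilot, with never-ATR and early-withdrawal groups alongside. Fluorescent nonresponders will get 3 hours of ATR and a retest before I blame the line.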